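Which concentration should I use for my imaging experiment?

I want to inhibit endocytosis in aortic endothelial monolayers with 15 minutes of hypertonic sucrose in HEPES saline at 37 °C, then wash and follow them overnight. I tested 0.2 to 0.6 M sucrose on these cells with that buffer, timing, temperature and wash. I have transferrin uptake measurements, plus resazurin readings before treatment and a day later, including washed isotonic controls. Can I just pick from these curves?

Yes, you can. A sucrose-only curve becomes a problem when someone treats it as a general limit on cell shrinkage and carries it over to other solutions, as in cryoprotectant design. Sucrose may damage adherent endothelium more than NaCl at equal nominal osmolality. Findings vary between groups, so anyone needing a transferable limit should check both solutes in their own cells.

Your intended treatment, however, is the very one you tested, down to the wash. Any injury from water loss, the sugar or the handling is already counted in your curve, and a salt series would not change your choice.

For each well, divide the next-day resazurin signal by the starting signal. Divide that by the mean ratio for your isotonic controls, and plot the resulting yield beside transferrin uptake. Take the lowest concentration that suppresses uptake enough for your purpose, provided it lies comfortably below any appreciable fall in yield. Make sure the monolayers look intact at that dose, then go ahead with the imaging using the same recipe.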